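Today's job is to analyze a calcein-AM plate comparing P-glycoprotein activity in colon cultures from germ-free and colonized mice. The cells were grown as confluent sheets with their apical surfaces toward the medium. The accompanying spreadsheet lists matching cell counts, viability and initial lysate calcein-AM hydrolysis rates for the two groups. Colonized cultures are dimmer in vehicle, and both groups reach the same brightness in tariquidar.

I would distrust this comparison if colonization had left these cells with extra esterase activity, since faster dye activation can outweigh increased pumping. Closed organoids that retain their exported dye would worry me too. Here, however, hydrolysis rates match and the sheets pump into open medium, so the standard interpretation holds.

I will subtract blanks, calculate the tariquidar-to-vehicle fluorescence ratio for each mouse, and compare the groups. If the larger ratio is consistent across colonized animals, I will report greater P-glycoprotein activity in their cultures.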